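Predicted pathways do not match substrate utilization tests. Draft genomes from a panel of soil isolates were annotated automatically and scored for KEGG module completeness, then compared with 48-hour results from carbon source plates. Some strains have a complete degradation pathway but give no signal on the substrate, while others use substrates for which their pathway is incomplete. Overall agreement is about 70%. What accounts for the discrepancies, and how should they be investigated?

Agreement of about 70% is unsurprising, because module completeness measures recognizable genetic potential, while the plates measure activity under one set of conditions. The two kinds of mismatch usually have different causes.

A complete pathway with no signal most often reflects the assay. Many soil isolates need longer than 48 hours, fail to induce the pathway after rich preculture, or reduce tetrazolium dye poorly. Read plates daily for five to seven days at 20 to 25 °C, using a standardized inoculum from R2A. Next, look for missing uptake systems or initial enzymes, which modules often omit. Aromatics and some acids can also be toxic, so retest these at 1 to 2 mM. If you used MicrobeAnnotator, check whether your version accepts any hit to KOfam profiles lacking a score threshold, which can falsely complete short modules. If so, remove those KOs, recalculate, and mark modules that depend on them as unassessed.

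Use of a substrate despite an incomplete pathway most often reflects annotation, through divergent enzymes or routes that the module does not describe. Run GapMind for carbon sources or gapseq, and inspect below-threshold hits and unannotated genes in the relevant operon. The anvi'o program anvi-run-kegg-kofams rescues near misses when all of a protein's hits passing a relaxed cutoff name the same KO. Draft assemblies can also lose genes, so check completeness with CheckM2 and search with tblastn, particularly at contig ends. False plate positives arise from stored reserves or medium carryover. Color in the negative control well points to this, and washing and briefly starving the cells usually helps.

The quickest way to separate these causes is to tabulate each kind of mismatch by strain and by substrate. Clustering by strain suggests slow growth, background signal, a poor assembly or a sample mix-up. Clustering by substrate suggests toxicity or an unsuitable module, so confirm that each module actually connects that compound to central metabolism.

Then retest 10 to 20 representative mismatches in triplicate in defined medium, typically with 5 to 10 mM substrate, vitamins, and both no-carbon and known-substrate controls. Measure growth through two transfers, since respiration alone does not demonstrate it. For important cases that persist, RT-qPCR shows whether a predicted pathway is induced, while RNA-seq or transposon mutagenesis can identify an unknown route.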